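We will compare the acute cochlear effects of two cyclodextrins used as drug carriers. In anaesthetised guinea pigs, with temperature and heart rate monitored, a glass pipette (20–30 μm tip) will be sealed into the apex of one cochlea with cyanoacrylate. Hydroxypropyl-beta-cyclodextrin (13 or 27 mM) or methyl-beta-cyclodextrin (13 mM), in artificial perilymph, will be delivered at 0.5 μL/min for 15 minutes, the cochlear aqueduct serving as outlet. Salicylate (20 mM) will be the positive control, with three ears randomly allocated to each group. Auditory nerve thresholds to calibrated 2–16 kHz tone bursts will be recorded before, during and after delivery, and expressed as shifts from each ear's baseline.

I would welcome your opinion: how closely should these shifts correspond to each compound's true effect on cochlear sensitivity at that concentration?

Apical delivery was established with small marker ions and drugs such as salicylate. It relies on a sealed inlet, an open basal outlet and a solute that travels with the fluid faster than it is lost to tissue. Cyclodextrins suit these requirements. They are very water soluble, add little viscosity at these concentrations and, at roughly 1.3–1.5 kDa, should leave the perilymph more slowly than salicylate.

The first concern is whether enough solution arrives. The delivered 7.5 μL is about one and a half times the roughly 5 μL volume of guinea pig scala tympani. The 2–16 kHz regions lie upstream of the aqueduct, and the narrow apical turns fill quickly, so exposure should approach the nominal concentration during delivery. Exchange with adjoining spaces will cause some dilution, especially basally, but this should mainly delay the high-frequency effects.

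The second concern is mechanical disturbance, which would need to raise thresholds by roughly 10 dB or more to confuse the comparison. The flow is only about 8 nL per second, the aqueduct relieves pressure, and the seal prevents cerebrospinal fluid from washing out through the apex. Such slow, steady flow should shift thresholds by a few decibels at most, against tens of decibels for substantial outer hair cell impairment. Damage from opening the apex would appear in a baseline recorded after sealing. A few ears given artificial perilymph alone would document the procedural contribution, but it is unlikely to be large and is shared by all groups.

The shifts should therefore correspond closely to each compound's acute effect at approximately the stated concentration, probably within the usual 5–10 dB precision of threshold measurement. Readings at the end of delivery and shortly afterwards are the most representative, since earlier ones partly reflect the solution's progress from apex to base. The two 13 mM groups give a fair direct comparison, although delayed hair cell loss lies outside this recording window.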